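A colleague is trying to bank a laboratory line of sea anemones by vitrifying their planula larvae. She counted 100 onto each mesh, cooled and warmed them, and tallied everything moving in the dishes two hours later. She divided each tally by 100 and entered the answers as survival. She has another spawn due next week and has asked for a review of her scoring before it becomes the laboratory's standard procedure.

Counting before cooling was right, but the calculation assumes that every moving body is one original planula. Vitrified coral larvae can apparently fracture into pieces that pass for small, healthy larvae, inflating apparent recovery as much as two- or threefold. The evidence is limited even in corals, so she should check whether anemones do the same. A glance will not settle it, because a piece with a third of the volume keeps about 70% of the length.

Her next run should go as follows.

1. Keep the starting count, N, and set aside untreated and cryoprotectant-only siblings of matching age.

2. Film at 24 hours, since bodies moving at two hours may die overnight. Let S include only those that swim directionally and are shaped like controls. Omit spinners, stationary bodies and ragged pieces.

3. Measure size, which is the most important addition. Photograph around 100 randomly chosen swimmers per group against a stage micrometer, each in a shallow well with at most 1 µl of water and a flattened meniscus.

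4. Fit an ellipse to each outline and compute V = (4/3)πb²c, with b the semimajor axis and c the semiminor axis.

5. Compare the groups' histograms and medians. Much smaller bodies after warming point to fragmentation, while similar shrinkage with cryoprotectant alone points to the solution. Finding more bodies than were loaded strengthens the case, but finding fewer does not clear it, as deaths can offset splitting.

6. Give 100 × S/N together with the ratio of treated to untreated median volume. If sizes match, she can reasonably call it survival. If they have dropped, she should call it swimmer yield and treat it as a ceiling on whole-larva survival.

Small swimmers might still become polyps, but she would need to rear them to find out.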